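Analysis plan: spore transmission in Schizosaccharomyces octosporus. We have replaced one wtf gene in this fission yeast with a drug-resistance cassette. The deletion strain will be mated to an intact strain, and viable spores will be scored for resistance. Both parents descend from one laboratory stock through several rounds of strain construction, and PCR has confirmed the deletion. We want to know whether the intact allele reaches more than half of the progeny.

The usual approach checks only the target and markers, but shared ancestry does not guarantee identical wtf genes. During an ordinary cross, gene conversion can copy driver sequence into a paralog, creating an antidote that weakens or hides drive. Before mating, we will therefore amplify the target locus and its closest paralogs, especially antidote-only ones, from both actual parents using unique flanking primers. We will Sanger-sequence them completely and look for driver-derived tracts. Because the frequency of such changes is unknown and sequence only nominates suppressors, we will compare crosses with and without any suspect.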